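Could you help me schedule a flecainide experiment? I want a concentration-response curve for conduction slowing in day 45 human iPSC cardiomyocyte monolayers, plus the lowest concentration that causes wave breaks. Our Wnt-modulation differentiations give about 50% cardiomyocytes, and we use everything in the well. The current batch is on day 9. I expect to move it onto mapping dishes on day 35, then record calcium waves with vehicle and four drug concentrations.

Move the transfer forward to day 15, and let the cells spend the remaining 30 days on the mapping dishes. Unpurified cultures dissociated after roughly day 20 tend to form poorly connected clusters, even with ten days of recovery. They can show slowing and wave breaks without any flecainide, which would distort both your curve and your threshold.

1. Confirm coordinated beating, then dissociate with TrypLE for about 5 minutes at 37°C. Seed on Matrigel in RPMI/B27 with 10 µM Y-27632.
2. Transfer every dose group on the same day, leaving some sister wells undissociated.
3. On day 45, before dosing, require 1:1 capture and unbroken wavefronts at 60 and 100 bpm. Compare velocity and maximum capture rate with the sister wells.
4. Dose the sheets that pass. Fit percentage slowing from baseline against concentration, correct for vehicle drift, and note where breaks first appear.

The age limit is approximate and comes from one laboratory. If your line is untested, transfer spare wells on days 14, 18 and 24, and map them all on day 45.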